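A hasty reader of caliper records might decide that two groups of mice began with equal cheek tumours. Small tumours are buried in muscle, however, and the instrument measures both together. Matching readings can hide very unequal tumours, or almost none at all.

The same reader might declare a polymer biodegraded because its carbon has left the water in a sludge test. Some of that carbon has probably attached to solids without being metabolised. Oxygen uptake, which reflects actual consumption, can give a much smaller figure.

The shared mistake is to convert an inclusive measurement directly into one of its ingredients.

**Worked case**

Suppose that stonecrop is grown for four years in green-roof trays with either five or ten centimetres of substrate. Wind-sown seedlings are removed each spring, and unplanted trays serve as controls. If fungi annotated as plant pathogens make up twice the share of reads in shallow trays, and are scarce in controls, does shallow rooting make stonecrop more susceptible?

The annotation is inclusive too, and a difference in an inclusive figure may lie wholly outside the part of interest. Stonecrop pathogens stand where the tumour and the consumed carbon stood. Parasites of neighbouring plants stand for muscle and attached carbon. Moss often colonises roofs, and if shallow trays support more of its parasites, stonecrop's burden will be overstated there. Builders might add substrate for nothing.

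This possibility is untested here, but in outdoor grass pots one taxon, most likely hosted by moss, can be responsible for most of a pathogen response. Spring weeding would not eliminate such a host. Nor do exposed, unplanted trays reproduce the shelter among stonecrop stems.

Before invoking susceptibility, survey moss cover, find the taxa behind the doubling, and consult their host records. Estimate the depth effect with and without the dominant taxon and any specialists on other plants. If it disappears, attribute it to the removed taxa, and draw no conclusion about stonecrop unless they plausibly infect it.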